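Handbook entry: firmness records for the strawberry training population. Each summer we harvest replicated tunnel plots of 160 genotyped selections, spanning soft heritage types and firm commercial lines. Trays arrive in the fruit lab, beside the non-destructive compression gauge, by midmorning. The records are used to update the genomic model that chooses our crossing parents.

Most labs would simply use the gauge, but whole-berry compression can lose much of the genetic signal, perhaps by blending tissues.

1. Take gauge readings first, because handling softens fruit.
2. Have jointly trained assessors grade skin (thumb rub) and flesh (gentle squeeze) on separate nine-point scales, because genes can affect the tissues differently.
3. Compare each method's heritability and cross-validated predictive ability here, because evidence for the advantage of hand grading is limited.
4. Keep both grades primary unless the gauge equals them on both counts, because correlated methods can still differ in genetic information.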